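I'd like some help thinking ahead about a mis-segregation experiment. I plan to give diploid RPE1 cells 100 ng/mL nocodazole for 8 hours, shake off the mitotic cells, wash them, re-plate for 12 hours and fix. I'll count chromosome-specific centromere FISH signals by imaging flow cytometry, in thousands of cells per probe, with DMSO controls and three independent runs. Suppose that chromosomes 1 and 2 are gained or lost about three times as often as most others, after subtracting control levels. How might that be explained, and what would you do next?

Let's draw the timeline first. Cells spend up to eight hours in mitosis, rebuild their spindles after washout and divide over the next hour or two. We then fix daughters that are roughly ten hours old. Could selection have reshaped the counts by then? A second division is very unlikely, because RPE1 cycles take roughly a day, and prolonged mitosis tends to trigger p53-dependent arrest. To create a threefold bias, death would have to remove about two thirds of the cells aneuploid for most other chromosomes while sparing those aneuploid for 1 and 2. These cells mostly arrest rather than die so quickly, and arrested cells still get counted.

Next we consider the probes. Overlapping spots mimic losses and split spots mimic gains. Subtracting DMSO levels should remove much of this probe-specific error, and inspecting images and finding broadly balanced gains and losses would support that.

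So we would read this as real, non-random mis-segregation after nocodazole washout. A good candidate explanation is that these largest chromosomes are especially prone to cohesion fatigue during mitotic delay, with loosened sisters forming merotelic attachments and lagging. Differences in centromeres or nuclear position could also contribute.

Next, we would use FISH on anaphases shortly after washout to see whether 1 and 2 dominate the laggards, and on spreads to score premature sister separation. We would then shorten the arrest or deplete WAPL, expecting the bias to fall if cohesion fatigue drives it. Single-cell sequencing would confirm the pattern independently, and MPS1 inhibition would show whether it occurs without a delay.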